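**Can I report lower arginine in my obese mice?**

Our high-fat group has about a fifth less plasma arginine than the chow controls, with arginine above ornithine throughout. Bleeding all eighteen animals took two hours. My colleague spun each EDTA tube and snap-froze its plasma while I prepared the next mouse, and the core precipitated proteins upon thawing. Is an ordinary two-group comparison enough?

**Best answer:** Dismissing this decrease because the session lasted two hours would throw away a usable result. Arginine can collapse while ornithine climbs when mouse whole blood spends that long waiting, even on ice. Your colleague separated and froze each sample as it arrived, so your blood had no such wait.

Go ahead with the ordinary comparison. Plot the individual values, run Welch's t-test if their distributions look reasonable, and report the difference with its confidence interval. A drop of about a fifth is plausible for high-fat feeding.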